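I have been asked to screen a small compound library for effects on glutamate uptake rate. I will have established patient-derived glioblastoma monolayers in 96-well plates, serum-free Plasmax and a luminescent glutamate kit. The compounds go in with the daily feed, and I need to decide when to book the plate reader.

Normally I would read at 24 hours, but emptied wells only report what I supplied, hiding partial inhibitors. These cultures remove roughly 100 µM glutamate within about 3 hours, then probably spend 21 nearly without.

Since labs' results disagree, I'll check mine at 0, 1, 3 and 24 hours against coated cell-free wells. A steady decline with plenty left allows one endpoint. Otherwise I'll sample the opening linear drop several times, an approach backed by use rather than formal comparison, and rank compounds by blank-corrected loss per hour × volume ÷ protein.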